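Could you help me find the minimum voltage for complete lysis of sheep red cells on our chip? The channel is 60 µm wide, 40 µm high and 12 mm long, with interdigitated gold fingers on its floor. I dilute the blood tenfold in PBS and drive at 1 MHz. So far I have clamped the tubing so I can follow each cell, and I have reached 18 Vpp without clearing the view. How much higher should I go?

Unclamp the tubing and search for the threshold while the blood is flowing. Your present voltage may already be enough. In still PBS, negative dielectrophoresis moves cells away from the intense field at the finger edges and shelters them over the middle of each finger. Pumping forces them past edge after edge.

Set 13 µL/hr. Dividing by your cross-section gives about 1.5 mm/s, so a transit takes 8 seconds. Once flow is steady, verify that whole cells leave the unpowered chip. Apply 18 Vpp, film both ends, and judge after several transits. Success means that cells keep arriving, none move through the outlet, and none collect on the fingers. They should return when you switch off.

Let the chip cool, drop by 1 V, and repeat until survivors appear. The last setting that cleared is your minimum at that speed. Go higher only if 18 Vpp fails under flow. Then try 26 and 52 µL/hr, expecting faster flow to demand more voltage.

Discard runs in which the outlet nears 50 °C, and confirm each minimum by counting effluent cells.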